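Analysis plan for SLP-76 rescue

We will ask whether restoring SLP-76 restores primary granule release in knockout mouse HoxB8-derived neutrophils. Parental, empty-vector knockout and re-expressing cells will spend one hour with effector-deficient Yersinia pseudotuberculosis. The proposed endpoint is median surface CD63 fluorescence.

Each line will have its own uninfected reference, and every well will supply both cells for CD63 staining and supernatant for myeloperoxidase (MPO). The pairing exposes disagreements that staining alone would hide. Across three independent experiments, we will report fold change and the gain over reference, expressing each line's gain as a percentage of the parental gain for both readouts.

Unequal resting values will prompt a total CD63 stain of permeabilized cells, interpreted only if parental signal clearly exceeds background, and a check in a second knockout.

Why can infected samples alone give a false impression of rescue? SLP-76 deletion lowers surface CD63 before any bacteria arrive, while sparing total protein and fold response. Re-expression could therefore brighten infected cells just by lifting their starting point. Fold change alone is also insufficient, because the same multiple of a lower baseline is a smaller gain.

We will declare rescue if both gains are reduced in the knockout and recover together. If they conflict beyond replicate scatter, we will add elastase and let the secreted proteins decide.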